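Read a pull-down hastily and you may discard a good inhibitor. Certain molecular tweezers, compounds that block protein interactions, stick to the assay's beads. They then look inactive, possibly because too little remains free to do the blocking.

You can be fooled the other way with beads carrying DNA designed to catch lead. In dilute buffer they recover it well, but so do beads with control DNA, because backbone and support hold metals indiscriminately. Both supports bind what they were expected to leave alone.

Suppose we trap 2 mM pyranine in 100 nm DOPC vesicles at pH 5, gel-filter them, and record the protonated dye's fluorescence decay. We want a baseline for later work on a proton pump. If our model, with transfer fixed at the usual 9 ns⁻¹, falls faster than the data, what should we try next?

Again we have ignored an extensive surface, whose many weak sites can together capture a solute. For beads, read inner leaflet, and for tweezers or lead, read pyranine. We might end up blaming the pump for the container's effect. And here we cannot dispense with the support, since the pump needs it.

In POPC vesicles, trapped pyranine transfers at about 5 ns⁻¹, probably because it interacts with the membrane. For DOPC that is a suspicion, so test it. Refit from 5, allowing 2 to 12. Compare free dye, unfiltered vesicles and freshly filtered vesicles in one buffer. Only the last should be slow, because external dye masks the effect. If so, make them your baseline. To follow the pump's protons along the surface, switch to a lipid-tethered probe, which senses changes that trapped dye misses.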